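A tissue serotonin assay is supposed to verify the destruction of serotonin fibres in a rat's orbitofrontal cortex. I read that it works at three weeks, but by three months levels can be restored, probably by regrowing axons. Verification needs a separate cohort, collected while the decisive behaviour is being tested.

Recordings from kidney tubules have the same difficulty within minutes. Trypsin boosts a sodium current, which then ebbs, probably as channels are broken down, so the reading is fixed early. At either speed, delay removes the evidence of a real effect.

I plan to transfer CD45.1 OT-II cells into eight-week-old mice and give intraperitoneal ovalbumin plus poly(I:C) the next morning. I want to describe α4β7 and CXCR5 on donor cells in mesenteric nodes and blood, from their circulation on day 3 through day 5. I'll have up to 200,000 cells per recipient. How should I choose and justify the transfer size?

My response also changes as I watch, so a distortion near its start could be absent at its end. Cell number is my lesion or trypsin, and day 5 is my recovered cortex or faded current. Validating there alone, I'd credit all the early gut homing to normal biology. Unlike a current, a node can't be read repeatedly, so I need separate cohorts, as with the rats.

Neither parallel gives the direction, and the mechanism here is unknown. Against the competition argument, 50,000–200,000 cells produce a higher day 3 α4β7+ fraction in mesenteric nodes than 5,000. It evens out by day 5, with no detectable dose effect on CXCR5+ frequency or relative egress.

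I'll compare nodes after 5,000, 50,000 and 200,000 cells on both days. The lowest dose leaves only about 100 donor cells per gram of day 3 blood, too few to phenotype. For blood I'll use the smallest workable larger transfer, retain a 5,000-cell node control, and describe the early phenotype as dose-dependent.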